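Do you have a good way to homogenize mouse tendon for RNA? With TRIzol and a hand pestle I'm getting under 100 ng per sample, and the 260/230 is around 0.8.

Pulverize it frozen before adding TRIzol. A hand pestle barely breaks tendon, so most of your RNA is probably still trapped in the collagen. The low 260/230 is likely guanidine or phenol carryover, which dominates the reading when there's so little RNA.

1. Dissect quickly, trim off all muscle and bone, and snap-freeze. Tendon has few cells, so pool two to four Achilles tendons for the first trial, or use a bundle of tail fascicles to practice.

2. Crush the tissue in a pulverizer or ball mill chilled with liquid nitrogen, keeping it frozen throughout. Wrapping it in foil and hammering it on a chilled metal block also works, and loses less than a large mortar.

3. Tip the powder into 1 mL of TRIzol and bead-beat with steel beads for two or three 30-second bursts, cooling on ice between them. Leave it for five minutes at room temperature.

4. Spin at 12,000 g for 10 minutes at 4°C to remove the matrix. Add 200 µL of chloroform to the supernatant, shake, and spin for 15 minutes. Take the aqueous phase, staying well clear of the interface.

5. Add an equal volume of 70% ethanol and load onto a low-elution column such as RNeasy Micro. Treat with DNase on the column, add an extra ethanol-based wash, spin dry, and elute in 14 µL. If you'd rather precipitate, use 15 µg of glycogen and wash twice with 75% ethanol.

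Measure with Qubit and check integrity on a Bioanalyzer Pico chip, as NanoDrop ratios are unreliable below about 20 ng/µL. A few hundred nanograms per Achilles is a reasonable target.

If visible fibers remain and the yield stays low, cut 10 to 20 µm cryosections straight into TRIzol, or try a fibrous tissue kit with proteinase K. Even 50 ng of intact RNA is enough for a modest qPCR panel or a low-input sequencing library.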